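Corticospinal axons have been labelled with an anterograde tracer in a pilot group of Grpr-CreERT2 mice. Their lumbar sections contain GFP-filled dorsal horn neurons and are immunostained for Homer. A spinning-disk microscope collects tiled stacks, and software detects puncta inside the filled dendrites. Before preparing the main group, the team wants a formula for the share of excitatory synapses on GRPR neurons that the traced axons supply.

Let the dendrites carry A synapses from traced axons and B from other sources. A synapse enters the data only if its marker is detected. With detection probabilities p and q for the two groups, the count is pA + qB, and the measured share is pA/(pA + qB).

The count is therefore right only when both probabilities approach one, and the share is right only when they are equal. Homer fails the first condition on GRPR neurons, where many synapses stain faintly at best, and nothing guarantees the second. Bright surrounding puncta and normal Homer1 mRNA coexist with this weakness. Changing the microscope or software cannot supply missing stain.

We thus need a marker independent of Homer, expressed within these cells, which leads to Cre-dependent PSD95-tagRFP.

Alongside the tracing, co-inject AAV9-hSyn-flex-PSD95-tagRFP and AAV8-CAG-flex-GFP at about 5 × 10⁹ and 2.6 × 10⁸ genome copies per 300 nl. Target lumbar cord 400 µm lateral and 300 µm deep, at 30–40 nl/min. Tamoxifen follows on day four or five, and perfusion with 4% formaldehyde around day 18. Reveal GFP and tracer outside the red channel in 60 µm sections, then image at 63×/1.4 every 0.3–0.5 µm.

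Selection must also be independent of source. Mask the tracer and mark tagRFP puncta in spines and shafts carrying both constructs. Where dendrites overlap, let a fixed rule pick one per 3 µm grid square, reaching at least 100 per region over several regions and sections per animal.

After unmasking, f = apposed puncta/sampled puncta. If sampling covers only the axons' termination zone, which holds a proportion w of the cells' puncta, the overall share is f × w.

Complete detection remains unproven, and overexpression could change A and B themselves. Verify that most spines contain tagRFP, that puncta face glutamatergic boutons, and that spine density matches fill-only tissue. Co-stain some sections for Homer to estimate its miss rate.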